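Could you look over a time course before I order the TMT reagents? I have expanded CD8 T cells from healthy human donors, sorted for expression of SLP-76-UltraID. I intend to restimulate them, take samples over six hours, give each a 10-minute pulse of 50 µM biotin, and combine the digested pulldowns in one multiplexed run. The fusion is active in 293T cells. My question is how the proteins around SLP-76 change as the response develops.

Brief pulses are the normal way to take UltraID snapshots, but in expanded primary T cells they may label nothing detectable, leaving your TMT channels to compare background. Plan on 500 µM biotin and windows of about 2 hours.

Split each donor's cells into separate cultures, keeping their usual biotin-containing medium to avoid deprivation stress. Add aqueous biotin at 0, 2 or 4 hours after restimulation, and harvest each culture 2 hours later, washing well before lysis. Give every window matched GFP-UltraID, untransduced and no-addition controls. Quantify total lysates too, since activation alters protein abundance.

Support for these settings is limited, and the shortest workable window is unknown. Check 50 against 500 µM at 2 and 16 hours by streptavidin blot first. Treat 500 µM for 16 hours, the starting condition when timing is unimportant, as your reference. Make sure biotin leaves survival, CD69 and cytokine release unaffected.

Finally, look for known partners such as GADS and repeat the series. I would avoid switching to APEX for speed, because its peroxide can kill these cells.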